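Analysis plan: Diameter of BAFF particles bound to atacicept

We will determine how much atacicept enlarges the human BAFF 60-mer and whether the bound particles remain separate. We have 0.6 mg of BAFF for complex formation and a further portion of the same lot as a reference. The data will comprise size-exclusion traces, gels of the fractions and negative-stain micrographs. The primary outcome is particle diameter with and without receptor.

These data arise only from protein that stays dissolved through centrifugation and chromatography, and here that depends on temperature. Ice precipitates nearly all the complex, whereas room temperature restores intact, coated particles. A conventional cold supernatant would therefore show free receptor alone and wrongly suggest irreversible crosslinking. Our measurements will be made on material recovered by warming the pellet.

1. Both proteins will be exchanged into 20 mM HEPES pH 8.2, 130 mM NaCl. Atacicept mass will equal BAFF mass × 2.5 × (receptor dimer molecular weight / BAFF subunit molecular weight), or about 6.3 mg, in a final volume of 200 µl.
2. An aliquot will be cooled and rewarmed. Dilution, a larger receptor excess or a monovalent binder will be considered only if it remains turbid.
3. Provided it clears, the bulk will spend one hour on ice before a short spin at 4°C. We will retain the pellet and assay the supernatant for remaining BAFF.
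4. The pellet will be dissolved in the starting buffer at room temperature. Nothing will be chilled afterward, including during clarification.
5. We will separate the sample at 0.6 ml/min on a 24 ml Superdex 200 Increase column, with the whole system at room temperature, and test the early peak for both proteins by SDS-PAGE.
6. That peak and the BAFF reference will each be diluted to about 20 µg/ml and stained with 2% uranyl formate.
7. We will measure diameters in both samples, expecting roughly 220 Å without receptor and 340 Å with it. Clumps will be scored separately, because elution near the void does not establish that particles are single.

The supporting evidence for this preparation is thin, and neither mechanism nor recovery is established. We will therefore repeat the aliquot check after any change of buffer or mixing ratio.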